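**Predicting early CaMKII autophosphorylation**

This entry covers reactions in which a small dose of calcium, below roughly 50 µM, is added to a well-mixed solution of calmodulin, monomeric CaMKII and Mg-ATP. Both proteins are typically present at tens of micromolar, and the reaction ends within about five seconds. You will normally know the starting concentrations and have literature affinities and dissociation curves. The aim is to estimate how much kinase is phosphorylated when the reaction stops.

Most people first reach for the Adair-Klotz equation, calculate equilibrium four-calcium calmodulin (CaM4), and let only that species bind kinase. Here the answer can be a hundred times too high, or worse. The binding restriction alone costs a factor of three or four, but assuming equilibrium pushes much further in the opposite direction.

1. **State how calcium is supplied.** A prescribed free concentration is an input, whereas a single dose must be conserved over all species because binding depletes it.

2. **Replace equilibrium loading with rate equations.** This is the essential change. Give each lobe zero, one or two ions, and track the resulting nine states with and without kinase by mass action. The N-lobe exchanges rapidly while the C-lobe fills slowly and holds on, so limited calcium probably seldom fills both.

3. **Keep the affinities thermodynamically consistent.** If kinase binding lowers a calcium Kd by some factor, that loading step must lower the kinase Kd by the same factor. Fit dissociation curves to apportion it between association and release.

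4. **Add pairing and catalysis.** Paired calmodulin-bound subunits phosphorylate at around 1 per second with CaM4. Include complexes with one full lobe at a tenth to a twentieth of that rate, since they can be the majority.

5. **Identify influential parameters.** Sample the uncertain ones and rank partial rank correlations at your stopping time. Expect pairing affinity to matter throughout, and affinity for calcium-free calmodulin to matter at low calcium.

6. **Plot all states and free calcium.** Each CaM4 holds four ions, so its forms together cannot exceed a quarter of the dose.

7. **Simplify without abandoning kinetics.** Filling each lobe in one two-ion step leaves four states and overestimates by only tens of percent.

These error sizes rest on models alone. Recompute them for clamped calcium, pulses or holoenzymes, because they mix the effects of slow loading and depletion.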